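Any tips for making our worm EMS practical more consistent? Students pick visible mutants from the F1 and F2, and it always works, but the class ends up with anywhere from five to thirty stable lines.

Your practical is working, and some of that spread is unavoidable with small numbers of mutants. Five to thirty is more than chance alone would usually give, though, and my first bet is differences in how many worms students screen and what they pick. I'd standardise these things, in order.

1. Fix the screening effort. Have each pair put the same number of healthy F1s, perhaps thirty, on individual plates. Recessive mutants then appear in about a quarter of a brood, which is much easier to spot. Count one line per phenotype per plate, so siblings don't inflate the total.
2. Rely on the F2 for stable lines. Odd-looking F1s are often damaged, mosaic or sterile, so treat any true dominants as a bonus.
3. Train their eyes. Show wild-type, Dpy, Unc and Rol animals first, and have students single three or four examples of each candidate in case some are sterile.
4. Treat synchronised, well-fed late L4s. Have one staff member do the whole batch in 50 mM EMS for four hours at 20°C with rocking, in a fume hood. Make sure the oily EMS has fully dissolved before adding worms, and replace old bottles, since moisture hydrolyses it.
5. Keep growth conditions constant. Use a 20°C incubator and one batch of plates, and remove each F1 after a day of laying so that the brood is similar in age and doesn't starve before class.

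To find out what happened in a poor year, record F1s plated, candidates picked and lines established. You can also put several hundred spare F1s in 1% nicotine, where unc-22 heterozygotes twitch while wild types become rigid, although counts this small give only a rough check. More simply, rescreen twenty student plates yourself. Missed mutants point to scoring, while few mutants and few dead eggs suggest weak mutagenesis.

Keep some spare F1 plates at 15°C for any group that comes up empty.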